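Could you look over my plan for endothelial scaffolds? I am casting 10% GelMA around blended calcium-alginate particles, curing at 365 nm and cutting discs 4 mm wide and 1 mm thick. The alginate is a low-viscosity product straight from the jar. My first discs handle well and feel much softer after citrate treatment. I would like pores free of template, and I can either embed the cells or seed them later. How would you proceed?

Most people use alginate as supplied and trust citrate to remove it, but breaking the crosslinks leaves long molecules that may stay lodged in GelMA for days. Your grade could be about 170 kDa, and soft discs can still contain it.

Your priority is to reduce that to about 16 kDa. Dissolve the powder in water at 20 mg/mL, cover it, and give it three days of stirring at 80 °C. Dialyze against water through a 3.5 kDa membrane, freeze-dry, and make your particles from the product.

Leach the cured discs at 37 °C in PBS containing 55 mM sodium citrate for 48 hours, rinse thoroughly, and seed afterwards. Embedding would restrict you to 20 minutes and leave residue, since 40 minutes or stronger citrate harms endothelial cells.

Findings vary from one laboratory to another, so confirm removal at your disc size. Prepare fluorescein-labeled versions with treated and untreated alginate, and image their cores before and after leaching. If the treated cores stay bright, prolong the leach and have the molecular weight measured.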